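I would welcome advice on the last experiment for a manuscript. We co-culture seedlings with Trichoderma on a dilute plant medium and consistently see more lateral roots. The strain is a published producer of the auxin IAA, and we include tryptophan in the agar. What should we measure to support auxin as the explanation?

Find out whether it makes IAA in your medium. Published producers can stimulate branching on dilute medium without yielding detectable IAA there, and tryptophan does not guarantee production.

I would grow it for 48 hours in both your liquid plant medium and potato dextrose broth, then for another 48 in fresh media with or without 10 mM tryptophan. Include fungus-free controls.

Extract 30 mL of filtrate at pH 3 with 15 mL of ethyl acetate in the dark, dry it, and redissolve in 50 µL. Chromatograph 5 µL with standards on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Use van Urk and Salkowski spray (1:3), heating at 90°C for seven minutes.

Other compounds run where IAA does, so insist also on the right colour and an increase with tryptophan. Then check each extract on DR5::GUS seedlings for 24 hours, with solvent and IAA controls.

Should only the broth work, write that production under your conditions is unsupported. Mass spectrometry may still find traces, and induction by roots remains open.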